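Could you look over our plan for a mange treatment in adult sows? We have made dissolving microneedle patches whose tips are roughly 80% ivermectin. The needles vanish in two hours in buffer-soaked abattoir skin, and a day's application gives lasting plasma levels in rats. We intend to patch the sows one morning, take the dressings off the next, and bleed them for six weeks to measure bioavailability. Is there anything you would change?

Let the sows determine the removal day. Tips so rich in poorly soluble drug may take days to release in thick, living pig skin, and next-morning removal could leave almost nothing behind. Soaked skin and rats can both hide this.

Start with groups wearing patches for one, two and four days. Check for surviving needles, measure leftover ivermectin, and keep bleeding after removal. Use the briefest comfortable wear that leaves no tips, a stable residue and sustained plasma levels. I am extrapolating from limited minipig evidence, which this pilot will check.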